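Trypsin digestion is supposed to turn proteins into peptides that a mass spectrometer can identify. When protein is aggregated on beads, a cool overnight digest reveals fewer proteins than a brief hot protocol, possibly because the clumps stay closed. The peptides that do emerge look excellently digested.

Likewise, a lightly colonized kidney stone can culture negative after brief hand grinding, yet positive after bead beating. Its microbes probably remain locked in coarse pieces. Each method seems to report only on the accessible portion, with no warning about the rest.

**Exercise.**

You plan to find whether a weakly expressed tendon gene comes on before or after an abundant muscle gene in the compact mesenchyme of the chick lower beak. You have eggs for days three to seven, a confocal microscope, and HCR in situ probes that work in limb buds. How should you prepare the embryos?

**Solution.** Detection here requires reagents to cross packed material, and a partial failure erases the scarcest target first. The mesenchyme corresponds to the clump or stone, and the tendon transcript to the sparse microbes. It could appear late, giving muscle a false lead. Fixed whole mounts do this in mouse jaw, probably through limited access. In chick it remains a suspicion.

Call both onsets on fresh-frozen sections, which open the tissue while keeping its anatomy. Freeze unfixed heads, cut serial 12–20 µm sections, fix on the slide for 15 minutes, and start with 4–16 nM probe. Work backward until the region is negative. To test whole mounts, compare them with sections at matching stages, because limb signal and extra probe cannot certify them. If both genes first appear together, report their order as unresolved.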